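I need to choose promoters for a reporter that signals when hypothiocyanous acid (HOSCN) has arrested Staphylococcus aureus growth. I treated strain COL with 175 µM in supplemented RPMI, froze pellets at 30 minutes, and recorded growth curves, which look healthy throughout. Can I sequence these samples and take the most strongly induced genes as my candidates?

Those cells may have responded transcriptionally, but they never arrested, so collect new samples in LB. Despite its richer composition, LB leaves COL more sensitive to HOSCN, while even 250 µM scarcely delays it in RPMI. Test one fresh batch at 250 µM in both media, and suspect the stock if neither responds. Then titrate around 175 µM in LB at OD540 0.5. Harvest at 30 minutes using a dose whose pause lasts beyond that point, ends in recovery, and leaves viable counts undiminished. Choose your candidate promoters from that RNA.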